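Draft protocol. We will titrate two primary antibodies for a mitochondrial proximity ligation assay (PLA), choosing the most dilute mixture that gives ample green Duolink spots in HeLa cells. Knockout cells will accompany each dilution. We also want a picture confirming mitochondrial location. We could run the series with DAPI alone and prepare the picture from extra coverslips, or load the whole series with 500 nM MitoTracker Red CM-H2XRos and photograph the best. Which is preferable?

Comments. Nonspecific spots at high antibody concentrations are the familiar concern, and the knockout cells will expose those.

Less obvious is that the second option calibrates an assay in the presence of a label serving another purpose. If that label depresses the signal, the settings chosen will compensate for it without anyone noticing.

The label here is MitoTracker, and this pre-fixation loading can cut the number of PLA spots detected. Neither the mechanism nor the extent is known. A perfectly usable dilution could thus look too weak, leading you to spend more antibody than necessary or to abandon a good pair. The titration is a counting experiment, so take the first option.

1. Seed the dilution series and its knockout and antibody-omission controls, and keep MitoTracker off all of them.
2. Seed parallel coverslips for the picture, covering the likeliest dilutions, and load these alive at 500 nM for 30 minutes.
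3. Fix everything in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and run the PLA together.
4. Choose the dilution from dye-free spots per cell, counted in whole-cell projections at one threshold.
5. Make the picture from a single optical plane of a stained coverslip, expecting fewer spots there, and exclude those cells from the titration curve.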